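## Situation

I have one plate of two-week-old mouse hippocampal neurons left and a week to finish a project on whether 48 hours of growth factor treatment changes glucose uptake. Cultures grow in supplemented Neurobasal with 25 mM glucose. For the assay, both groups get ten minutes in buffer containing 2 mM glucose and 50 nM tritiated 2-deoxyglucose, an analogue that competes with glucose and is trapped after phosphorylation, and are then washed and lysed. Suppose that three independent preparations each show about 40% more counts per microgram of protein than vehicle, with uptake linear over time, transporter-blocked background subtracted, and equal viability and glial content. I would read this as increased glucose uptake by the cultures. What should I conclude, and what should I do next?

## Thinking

The inference at issue is from trapped deoxyglucose to glucose uptake. The method requires that the analogue be a true tracer, that it face the same glucose competition in both groups, and that accumulation be measured before it saturates or leaks away.

At 50 nM against 2 mM glucose, the analogue is outnumbered forty thousand to one and should not disturb metabolism. Competition would matter if labelling took place in spent medium, where treated cells might have consumed more glucose and so raised the label's share. Here both groups receive the same defined buffer, which removes that explanation.

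The move from 25 mM to 2 mM could cause a transient while intracellular glucose falls. However, both groups undergo it, the free intracellular pool should turn over quickly, and uptake is linear. A transient large enough to explain the difference is therefore unlikely. The high-glucose culture conditions limit extrapolation to the brain without undermining the comparison.

Transporters and hexokinase do not handle deoxyglucose exactly as they handle glucose, and the conversion factor can shift if treatment changes which step is limiting. This could make the true glucose increase differ somewhat from 40%, but nothing stated suggests a shift large enough to create the whole effect. Whether transport or phosphorylation increased is a question of mechanism that the proposed claim does not raise.

Blocked-transporter subtraction addresses nonspecific counts, while matched viability and glial content argue against a changed cell population. A growth factor would more probably raise protein content than lower it, which would shrink the normalized effect. Glia may contribute to the signal, but the claim concerns the cultures as a whole. Agreement across three independent preparations makes a plating accident improbable.

The reading stands with good confidence. Forty-eight hours of treatment increases glucose uptake by these cultures, measured as about 40% more deoxyglucose accumulation per microgram of protein in 2 mM glucose. No further experiment is needed on the last plate. The remaining week should go to writing up, with the three preparations shown as the replicates.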